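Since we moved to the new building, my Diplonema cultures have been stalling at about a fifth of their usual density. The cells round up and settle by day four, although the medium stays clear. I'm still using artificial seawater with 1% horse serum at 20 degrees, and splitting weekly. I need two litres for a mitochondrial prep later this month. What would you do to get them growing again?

I would suspect the new building's water first, then incubator temperature, then detergent residue. Clear medium argues against bacterial overgrowth.

- Make fresh medium with bought culture-grade water in disposable plastic, checking salinity (about 33 g/L) and pH (about 7.5 to 8).
- Log the actual shelf temperature for 48 hours, and keep a backup in another incubator.
- Compare duplicate flasks of bought water in plastic, house water in plastic, and bought water in your washed glassware. Daily counts should separate them by day four.

If all stall, try fresh salts and another serum lot. Thaw or request a replacement culture now as insurance.

Once growth recovers, expand tenfold per passage in shallow flasks, adding 1 g/L tryptone for yield. Allow 10 to 14 days from a healthy 20 mL to two litres.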